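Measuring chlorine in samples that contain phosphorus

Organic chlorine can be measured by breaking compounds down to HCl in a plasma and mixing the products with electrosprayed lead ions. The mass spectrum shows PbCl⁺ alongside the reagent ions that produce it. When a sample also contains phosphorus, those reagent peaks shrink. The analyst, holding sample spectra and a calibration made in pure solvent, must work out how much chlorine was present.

The customary correction divides by the fraction of reagent ions remaining, but this assumes about three times the true signal loss. Phosphorus converts those ions to PbH₂PO₄⁺, which is thought to keep ionizing HCl, although that reaction is only inferred. Anticipate such tolerance from chloride-selective metals, whose first aqueous chloride formation constant exceeds that for nitrate and has log K above 1.

Instead, measure a standard with and without matching phosphorus, and divide sample results by the fraction of chlorine response retained. Verify with spikes, since complex matrices and phosphorus above about 500 µmol/L remain untested.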